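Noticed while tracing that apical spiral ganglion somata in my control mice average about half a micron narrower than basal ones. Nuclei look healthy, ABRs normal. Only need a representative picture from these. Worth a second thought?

No, that is nothing to worry about. Spiral ganglion soma size varies a little along the normal cochlea, and slightly smaller apical cells are consistent with that. Half a micron is also only about 3 to 5% of a mouse soma's diameter, often just a pixel or two, and comparable to the variation from tracing or section plane. With healthy nuclei and normal ABRs, you have no reason to suspect damage or run extra checks.

Go ahead and take the picture. A mid-modiolar section through the middle turn is a good default, with the whole of Rosenthal's canal in view and cell size and packing typical of your controls. If it will sit beside an experimental image, use the same turn, magnification and display settings for both, so that a normal regional difference cannot be mistaken for a treatment effect. Add a scale bar and name the turn in the legend.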